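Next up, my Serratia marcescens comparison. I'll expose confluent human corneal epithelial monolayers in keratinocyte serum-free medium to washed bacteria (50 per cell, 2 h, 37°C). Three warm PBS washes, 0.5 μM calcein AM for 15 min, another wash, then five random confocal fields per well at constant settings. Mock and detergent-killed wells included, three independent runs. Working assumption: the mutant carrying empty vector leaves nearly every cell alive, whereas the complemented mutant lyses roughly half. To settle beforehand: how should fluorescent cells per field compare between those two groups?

Calcein AM becomes fluorescent when intracellular esterases cleave it, and the product stays only in cells with intact membranes. Lysed cells will therefore be dark or washed away, and either way they drop out of the count.

Could bacterial exposure alter loading or retention enough to misreport survival? Living cells would have to fall almost to the detergent-killed background, because I am counting positive cells, and a somewhat dimmer cell still counts. Both groups get the same bacterial dose, washes and dye, with loading after most bacteria are removed. Severe leakage confined to the complemented group would reflect the very membrane damage I want to measure. Any remaining bacteria are far too small to mistake for epithelial cells, and the mock and detergent wells set the threshold.

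The counts should therefore follow survival. Averaging fields within wells and comparing across the three runs, I expect the empty-vector mutant to be close to mock, and the complemented mutant to leave roughly half as many fluorescent cells per field.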